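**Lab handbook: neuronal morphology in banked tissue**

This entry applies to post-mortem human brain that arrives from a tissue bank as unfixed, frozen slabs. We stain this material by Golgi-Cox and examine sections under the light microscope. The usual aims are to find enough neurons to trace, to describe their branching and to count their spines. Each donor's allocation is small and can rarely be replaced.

Impregnate in an ice-water bath for 30 days. Thawed brain autolyses when warm, so standard room-temperature incubation can cost roughly three quarters of the neurons you could have seen.

1. Prepare 1% each of mercuric chloride, potassium dichromate and potassium chromate in a fume hood, because these salts are toxic. Chill the mixture so that it cannot warm the sample.
2. Thaw only enough to trim to 3 mm, then immerse promptly to limit decay.
3. Keep the sealed jar dark and top up the ice throughout, since temperature matters most. A 4 °C refrigerator is second best.
4. Replace with fresh, chilled solution on days 1, 8, 15, 22 and 28 to replenish the reagents.
5. Wait until day 30, because spines and branches keep filling after soma counts level off.
6. Cryoprotect in 30% sucrose for three days, then cut 100 µm sections.

Distal dendrites may stay unfilled, so try a warmer test piece if full reach matters. Support is modest and mostly cerebellar, so check other regions on spare tissue.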